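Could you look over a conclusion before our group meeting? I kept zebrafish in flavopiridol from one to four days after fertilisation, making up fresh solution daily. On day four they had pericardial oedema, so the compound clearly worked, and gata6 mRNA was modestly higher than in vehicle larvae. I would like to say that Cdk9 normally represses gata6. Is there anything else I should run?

Hold that claim until you have an early sample. Heart defects can outlast inhibition, and by day four phosphorylation of Cdk9's target, polymerase II Ser2, may be normal despite daily dosing. Your gene could have fallen first and then overshot.

Repeat the exposure, collecting RNA and protein from treated and vehicle siblings after about 3, 24, 48 and 72 hours. Blot for phospho-Ser2, Cdk9, a loading control and, if possible, total polymerase II. At each age, divide normalised phospho-Ser2 in treated larvae by the vehicle value. A climb towards one suggests adaptation, with rising Cdk9 only a supporting clue. The evidence for recovery is thin, so let these blots establish your timing.

Most importantly, judge gata6 at the first point where the ratio is clearly below one. A later reversal may be rebound even if the ratio stays low. Because flavopiridol hits other kinases, check the direction genetically and measure the Cdk9 protein lost.

For the meeting, say that gata6 is raised after prolonged exposure, possibly through compensation, and that kinase activity may have recovered.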